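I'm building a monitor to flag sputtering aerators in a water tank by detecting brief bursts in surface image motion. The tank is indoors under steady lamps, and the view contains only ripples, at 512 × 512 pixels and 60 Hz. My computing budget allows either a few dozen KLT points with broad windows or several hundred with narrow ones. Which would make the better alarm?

Changing daylight is what most people would fear, but your indoor lamps dispose of that. More troubling is that you want to detect rare events by following features that are nearly interchangeable and constantly reshaping. A matcher given only a scrap of such a scene can land in the wrong place, probably because another scrap looks just as good, and the error itself resembles a rare event.

In your tank, a slip from one ripple to another would produce the very burst that triggers the alarm. Hundreds of narrow windows could keep you servicing healthy aerators.

Choose the broad windows. On water without distinct objects, even the standard 31 × 31 window with three pyramid levels can jump badly. Begin with 129 × 129, which takes in many ripples together, and one level, which keeps the search close. Set the forward-backward tolerance near 8 pixels, as a strict value like 0.25 can remove most of your tracks.

Those numbers come from informal tuning, so before fixing the alarm level, overlay the tracks on a clip of normal running and look for solitary velocity spikes. Move down to 65 pixels only if they stay as scarce as at 129.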